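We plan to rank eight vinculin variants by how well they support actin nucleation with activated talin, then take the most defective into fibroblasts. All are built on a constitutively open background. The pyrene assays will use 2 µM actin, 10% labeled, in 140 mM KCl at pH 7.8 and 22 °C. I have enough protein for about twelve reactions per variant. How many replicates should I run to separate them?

Before dividing up the protein, look at where your conditions come from. The salt is borrowed from the cell, while the temperature and pH are bench conventions. When several variables push a reaction in opposite directions, moving just one to its natural value can suppress an activity that works well when all are moved.

Here salt screens electrostatic binding, whereas warmth and lower pH favor actin assembly, probably giving the complex more nuclei to stabilize. Your plan includes only the hindrance. Even the parent vinculin is likely to look like actin alone, so more replicates would just help you rank noise, and sound variants could go into cells labeled as defective.

Talin-vinculin nucleation is undetectable by 75 mM KCl at 20 °C and pH 7.8, yet strong in 100 mM KCl at 37 °C and pH 7.0. Do the ranking under the latter conditions, since activity at 140 mM is unestablished. Adjust the pH warm, prewarm the mixtures, and pilot actin alone, lowering its concentration if the lag is too short to measure.

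Then run the parent complex several times, dividing each maximum slope by that of matched actin alone, and let the scatter set your replicate number. Reserve two reactions per variant for 25 mM KCl, pH 7.8 and 20 °C, with the parent alongside. If a variant fails there too, check its preparation before blaming the mutation.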